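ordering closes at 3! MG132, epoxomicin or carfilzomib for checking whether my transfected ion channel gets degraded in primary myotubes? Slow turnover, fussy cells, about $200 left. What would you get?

Get carfilzomib. It's selective and irreversible, which suits the long treatment a slow protein needs, and a few milligrams usually fits your budget. Epoxomicin works similarly but costs much more per milligram. MG132 is fine for short experiments, but also inhibits calpains and cathepsins, muddying your answer.

Try 10, 30 and 100 nM for 16 to 24 hours alongside matched DMSO, and use the lowest dose that builds up ubiquitin conjugates with the myotubes intact. If they suffer, try a one-hour pulse at 250 to 500 nM and wash out. Check the channel's mRNA before interpreting the band, since long proteasome inhibition may raise or lower it even with a constitutive promoter.

Also treat separate wells with chloroquine (try 25 µM), since many channels are degraded in lysosomes. For the blot, warm samples at 37°C instead of boiling, which can aggregate channels.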